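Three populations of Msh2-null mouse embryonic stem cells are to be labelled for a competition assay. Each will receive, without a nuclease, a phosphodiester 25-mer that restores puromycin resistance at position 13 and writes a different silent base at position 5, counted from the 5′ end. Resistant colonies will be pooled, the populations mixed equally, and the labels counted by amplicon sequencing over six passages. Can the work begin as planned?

One might fear that mismatch repair would erase some labels more readily than others, but cells without Msh2 lack that pathway.

The weak point is that the label and the selectable change are separate sites, and pooling assumes that one guarantees the other. A donor that gets cut during its use can leave its selected portion in the genome and nothing else. Survivors then look uniform while most lack the accompanying information.

Each label here sits in the 5′ arm, which is usually removed, probably by an endonuclease acting after annealing. Roughly nine-tenths of each pool would keep the original base and be indistinguishable from its competitors. The assay would rest on a few labelled founders, whose clonal quirks could be mistaken for differences between populations.

The oligos should be redesigned first. Each needs a run of three phosphorothioate linkages immediately 3′ of the label, spanning positions 5 to 8, with a locked nucleic acid at 13 and ordinary DNA for the label itself. This should make labelled colonies the large majority. A run at the 5′ end does not substitute for it, and one spanning 8 to 11 leaves about half unlabelled. Because retention may differ among the three bases, sequence each pool separately before mixing, and measure later changes against a sample of the starting mixture.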